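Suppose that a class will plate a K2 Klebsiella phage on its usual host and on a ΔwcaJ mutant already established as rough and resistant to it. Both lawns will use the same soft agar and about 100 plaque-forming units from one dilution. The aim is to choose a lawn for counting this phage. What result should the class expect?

A dead stock could leave a plate blank, but the wild-type lawn controls for that. The plan does use a disabled strain, and disabled systems can retain enough function to mislead anyone treating them as zero. Rough mutants, even ΔwcaJ, can keep large polysaccharide and probably use it to adsorb most phage within an hour, while similar mutants bind almost none. Labs differ on this, so claims of capsule-independent binding need a polysaccharide gel and early and late comparisons among mutants.

That error requires an inference about attachment, however, and this class asks only where plaques form. A resistant mutant is useless for counting whether it binds phage or not. Plate as planned, expect roughly 100 plaques on the parent and none on the mutant, and choose the parent.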